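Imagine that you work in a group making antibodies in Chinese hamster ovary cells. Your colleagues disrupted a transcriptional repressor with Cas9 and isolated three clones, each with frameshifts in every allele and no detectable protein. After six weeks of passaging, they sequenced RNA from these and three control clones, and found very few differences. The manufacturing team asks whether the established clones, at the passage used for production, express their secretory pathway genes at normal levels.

Six weeks and a short gene list might give you pause. When we hunt for a regulator's targets in a dividing pool, we aim for about day 4, because the response can fade by the end of the first week. Functional cells may outgrow their neighbours, or the mutants may adjust. Support for that pattern is uneven, so anyone hunting targets should test it with an early time course.

But what did manufacturing ask? They want to know the state of established clones at production age. Any adjustment those cells have made belongs in the answer. And because these are verified null clones, there are no functional neighbours to dilute the measurement.

Go ahead with the six-week data. Treat each clone as a biological replicate, run the standard differential expression analysis, and inspect the fold changes and confidence intervals for the secretory genes. If those intervals exclude differences large enough to matter, tell the team that expression is essentially normal at this passage. Keep the claim to the adapted clones, which are the cells they will use.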